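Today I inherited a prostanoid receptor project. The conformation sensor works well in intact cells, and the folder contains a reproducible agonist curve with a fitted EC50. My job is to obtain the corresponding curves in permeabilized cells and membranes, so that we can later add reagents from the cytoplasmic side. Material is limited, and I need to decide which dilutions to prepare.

My instinct is to reuse the old dilutions, since the sensor has no amplification to lose. But that assumes affinity survives disruption, and with prostanoid receptors it often falls, even in matched buffer. I should expect an EC50 roughly 10 to 30 times higher in membranes, and five to ten times higher after permeabilization. The old series might never reach saturation.

One sample of each can locate the curve. I will add a concentration A equal to ten times the cellular EC50, followed by a saturating dose. Dividing the first response by the final one gives f, and EC50 = A(1 − f)/f, assuming a Hill slope of one. An f near 0.9 means little has changed, whereas 0.25 means a 30-fold shift.

Unless that suggests recentring, I will cover 0.3 to 1,000 times the cellular EC50 in eight half-log steps, if the agonist dissolves. I will normalize only to plateaus I can see.

Not every laboratory finds this loss, so I need intact cells in the same session to check it.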